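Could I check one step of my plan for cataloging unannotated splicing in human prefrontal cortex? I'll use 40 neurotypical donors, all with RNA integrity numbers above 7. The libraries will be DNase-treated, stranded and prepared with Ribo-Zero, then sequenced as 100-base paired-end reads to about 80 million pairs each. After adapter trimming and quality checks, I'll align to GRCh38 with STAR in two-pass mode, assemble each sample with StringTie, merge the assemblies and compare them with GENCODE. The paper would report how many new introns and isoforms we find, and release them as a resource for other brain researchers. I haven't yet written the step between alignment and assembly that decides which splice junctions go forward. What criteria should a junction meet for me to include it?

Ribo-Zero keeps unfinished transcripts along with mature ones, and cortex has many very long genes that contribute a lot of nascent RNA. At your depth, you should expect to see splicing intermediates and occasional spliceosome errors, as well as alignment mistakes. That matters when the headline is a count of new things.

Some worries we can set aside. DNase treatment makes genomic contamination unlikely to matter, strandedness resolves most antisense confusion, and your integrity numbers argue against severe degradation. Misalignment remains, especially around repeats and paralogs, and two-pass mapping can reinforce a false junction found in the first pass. Would support thresholds catch those mistakes? They remove random errors, but an error caused by genome sequence can repeat in all 40 donors. Your nascent RNA will supply many reads from intronic repeats. If such a read mismatches its own copy and partly matches a neighbor, the aligner can gain score by jumping between them, sometimes across a chance GT and AG. The result risks looking like a well supported, uniquely mapped new intron.

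What gives it away is that the two ends resemble each other. I would therefore run EASTR on every sample between STAR and StringTie. It compares the sequences around the two splice sites and, where they match, checks their genomic copy number and whether the supposedly spliced sequence exists unbroken in the genome. Delete the alignments supporting flagged junctions, rather than everything that touches a repeat, because real exons can derive from repeats too. Take forward survivors with canonical motifs and several uniquely mapped fragments in at least three donors. Report them as candidates, since some will still be intermediates or spliceosome errors.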